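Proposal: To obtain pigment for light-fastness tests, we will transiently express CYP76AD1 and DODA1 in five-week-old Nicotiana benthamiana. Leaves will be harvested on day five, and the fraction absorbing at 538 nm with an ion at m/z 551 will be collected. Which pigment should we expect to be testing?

Review: The fraction is defined by properties that related molecules can share. Whenever two things give the same reading, they tend to be recorded as one, under the more familiar name. Microbiologists meet this when an opened circular plasmid lands on the gel band of an equally long linear one, and two plasmids are counted as one.

Your familiar name is betanin, the 5-O-glucoside of betanidin. But gomphrenin I, the 6-O-glucoside, meets both criteria too, and neither of your genes decides where the sugar goes. You could publish one pigment's fading rate as the other's.

Expect mainly gomphrenin I, probably because a leaf enzyme prefers position 6. The evidence is limited, so verify this before collecting. Obtain betanin and gomphrenin I standards, and confirm that they separate on C18, starting with 2–22% acetonitrile in 0.1% formic acid over 20 minutes. Assign your pigment by retention time, then spike in each standard separately. The right one should enlarge the peak without splitting it.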